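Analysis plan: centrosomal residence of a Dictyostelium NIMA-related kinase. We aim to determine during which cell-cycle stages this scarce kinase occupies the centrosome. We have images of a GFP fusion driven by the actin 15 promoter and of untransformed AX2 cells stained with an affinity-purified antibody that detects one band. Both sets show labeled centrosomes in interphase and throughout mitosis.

These images will be reported without assigning native timing. Overexpression can prolong residence, while the antibody might also recognize a permanent centrosomal protein of similar size, so their agreement validates neither.

Timing will come from mNeonGreen inserted at the endogenous locus without an added promoter. After confirming integration and normal growth, development and mitotic duration, we will film cells coexpressing red tubulin every 15 seconds, scoring appearance and disappearance. If the signal is weak, we will use tandem mNeonGreen at native expression. Cross-reaction remains a hypothesis, to be tested by staining depleted cells.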